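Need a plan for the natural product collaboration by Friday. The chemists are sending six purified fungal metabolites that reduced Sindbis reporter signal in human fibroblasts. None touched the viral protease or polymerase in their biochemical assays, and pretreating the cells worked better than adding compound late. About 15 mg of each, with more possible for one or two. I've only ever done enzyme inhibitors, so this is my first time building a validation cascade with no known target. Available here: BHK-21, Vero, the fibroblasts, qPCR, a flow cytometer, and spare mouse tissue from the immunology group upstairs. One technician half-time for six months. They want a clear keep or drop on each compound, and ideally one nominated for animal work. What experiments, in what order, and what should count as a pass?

I'd confirm real antiviral activity first, classify the mechanism second, and test mouse relevance last. The pretreatment advantage suggests a host effect or entry block, but you don't need a target to nominate a compound.

In months one and two, check identity and purity (at least 95%) and aliquot 10 mM DMSO stocks from about 2 mg each. Run eight-point, threefold dilutions from 30 µM in fibroblasts, measuring infectious yield of reporter-free Sindbis by plaque assay on BHK-21. Include parallel cell counts, viability, vehicle and an interferon control. Pass compounds giving a tenfold yield reduction at nontoxic concentrations and a CC50/EC50 ratio of at least ten in three runs. Drop the rest, since reporter interference and general translation inhibition are common traps. Puromycin incorporation will check the latter.

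In months three and four, take up to three survivors through pretreatment with washout and addition at zero, two and four hours, reading out by flow or qPCR. Compare fibroblasts, Vero and BHK-21, but don't drop a compound for failing in the last two, because both have defective interferon systems. Instead, test fibroblasts with and without 1 µM ruxolitinib, and measure IFNB1, IFIT1 and MX1 in uninfected and infected cells. Loss of protection with ruxolitinib points to interferon signaling. Activity confined to early addition across all three lines suggests entry. If interferon genes rise, exclude endotoxin contamination.

Use months five and six for the best two. Ask upstairs for fresh wild-type tissue to make fibroblasts or bone marrow macrophages, and require a tenfold reduction there too, since some innate immune agonists are species specific. If the eventual efficacy model would be interferon receptor knockouts, test their cells alongside, because those mice could miss a compound that needs interferon. Activity only in wild-type cells calls for an interferon-competent model. Confirm activity with a fresh batch, and outsource solubility, mouse microsomal stability and plasma binding.

Nominate the compound with the best combination of selectivity, mouse activity, stability and supply, initially for pharmacokinetics and tolerability. Keep human-only compounds as backups. Ask about resupply now, because ten mice given 30 mg/kg daily for five days need about 40 mg.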